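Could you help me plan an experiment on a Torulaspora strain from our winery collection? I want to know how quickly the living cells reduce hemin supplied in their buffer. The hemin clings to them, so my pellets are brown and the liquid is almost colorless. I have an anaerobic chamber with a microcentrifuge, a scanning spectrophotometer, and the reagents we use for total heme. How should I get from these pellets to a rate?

Above all, take the heme off with just 10% pyridine for 1–2 minutes, and add more only after the cells are gone. Your total-heme reagent probably contains 40%. On yeast, that strength makes the ferrous signal creep upward, likely because injured membranes let reductants out, and there is no established correction. At 10–20%, readings are fairly steady even with NaOH present.

Use fresh, deoxygenated solutions in the chamber, since even a minute of air lowers the signal. Leave out ferricyanide, which would oxidize your product.

1. For each time point, incubate 5–10 OD600 units of washed cells in 500 µL phosphate-buffered saline (PBS) with 5 µM hemin. Cover several hours, including time zero.
2. Spin, discard the liquid, and resuspend in 600 µL of 10% pyridine in 0.2 M NaOH.
3. After 1–2 minutes, spin at full speed. Don't soak longer, sonicate or use beads to improve recovery.
4. Add 500 µL of supernatant to 125 µL PBS and 375 µL of 40% pyridine in 0.2 M NaOH. You now have 20% pyridine.
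5. Seal 900 µL in a cuvette before taking it out. Record four 500–600 nm scans within 15 minutes.
6. Add 10 µL of 0.5 M dithionite in 0.5 M NaOH and scan again.
7. After blanking and baseline correction, calculate percent reduced as 100 × A557 before dithionite / A557 after.

Your rate is the slope of that percentage against incubation time. One endpoint would exaggerate it, because up to about a fifth may look reduced from the outset.

Rising repeat scans point to leakage, and falling ones to oxygen. Confirm that doubling the cells doubles activity and that hemin alone gives no ferrous peak.

Support for the 10% choice is limited, so try 10%, 20% and 40% on your strain first. Adopt the weakest that reads steadily and recovers enough heme after dithionite. Even steady scans cannot rule out a quick burst of reduction during the wash.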